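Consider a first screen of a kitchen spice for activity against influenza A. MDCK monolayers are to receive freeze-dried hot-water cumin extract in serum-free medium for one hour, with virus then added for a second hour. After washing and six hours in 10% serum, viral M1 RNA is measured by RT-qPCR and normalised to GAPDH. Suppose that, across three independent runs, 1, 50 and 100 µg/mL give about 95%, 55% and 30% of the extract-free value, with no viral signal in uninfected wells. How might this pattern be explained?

The first thing I would consider is whether the extract harms the cells, since sick cells make less viral RNA. To explain your result, though, it would have to cut M1 by 70% relative to GAPDH. Dead or detached cells take both transcripts with them, so simple cell loss largely cancels. Selective metabolic injury is possible, but two hours with at most 100 µg/mL of an aqueous spice extract, followed by washing and serum, is a mild exposure. Toxicity is unlikely to be the main cause, and steady raw GAPDH Ct values with a parallel viability reading would support that.

Plant polyphenols can also inhibit RT-qPCR, but washing, changing the medium and extracting RNA should leave far too little to suppress M1 selectively by threefold.

The likeliest explanation is real, dose-dependent inhibition of early infection, with little effect at 1 µg/mL and half-maximal inhibition at roughly 50 to 60 µg/mL. Because the extract is present before and during adsorption, it most plausibly acts on the virions or on attachment or entry, although a lingering effect on early replication would also fit. Treating virus alone, cells alone, or cells only after adsorption would help separate these possibilities.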